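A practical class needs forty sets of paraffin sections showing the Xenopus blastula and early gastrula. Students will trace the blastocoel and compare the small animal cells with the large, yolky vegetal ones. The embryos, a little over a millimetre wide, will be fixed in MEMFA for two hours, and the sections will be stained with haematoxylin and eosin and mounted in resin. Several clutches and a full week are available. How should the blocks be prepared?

Underfixation is the usual fear with whole embryos, but two hours in MEMFA comfortably exceeds the one-hour minimum.

The less obvious difficulty is that a tiny object can have a very compact core. Processing times are commonly scaled to thickness, which assumes that fluids pass through all specimens about equally fast. Where they move slowly, the core can reach the last bath still carrying fluid from an earlier one.

Yolk probably behaves in this way, although the mechanism has not been tested. Thirty minutes of clearing would leave alcohol among the vegetal cells, and an hour in wax would fail to fill them. The blastocoel floor could then fall out, so that students would draw too large a cavity and have no vegetal cells to measure.

Yolk is thus a reason to lengthen clearing, even though prolonged xylene is generally taught to make tissue brittle. Overnight treatment is reported to improve these sections, on the qualitative experience of one laboratory. Hold the fixed embryos in 70% ethanol for 24 hours. Late the next day, give one hour of absolute ethanol and one of absolute isopropanol, and then leave them in pure xylene at room temperature for 12–16 hours. In the morning, infiltrate with paraffin at 65°C for one hour, embed, and cut at 8–10 μm. Confirm on a few embryos that the floor and roof survive before processing the class supply.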